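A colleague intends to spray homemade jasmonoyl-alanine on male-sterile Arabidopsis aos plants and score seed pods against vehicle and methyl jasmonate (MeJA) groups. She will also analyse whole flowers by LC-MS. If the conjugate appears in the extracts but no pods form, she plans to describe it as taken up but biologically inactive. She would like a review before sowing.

The plan needs one more treatment before it can support a negative conclusion. She should give a group jasmonoyl-isoleucine (JA-Ile), the known active hormone, copying the alanine conjugate's route, vehicle, dose and timing.

The reason is that homemade JA-Ile would meet her definition of an inactive compound. When it is sprayed on aos, the flowers contain it and its metabolites, but almost no pods develop. MeJA restores fertility consistently, so her existing positive control would give no warning. It confirms only that the plants are capable of rescue.

The LC-MS cannot close this gap. Grinding up a flower loses the information about which cells received the compound and when they received it. Even a roughly wild-type JA-Ile signal can accompany sterility, as it does in aos sprayed with the glutamine conjugate.

She should house the volatile MeJA treatment apart and judge the assay by pod formation with JA-Ile relative to MeJA. I recommend proceeding with the added group and replacing "inactive" with "inconclusive" whenever that group fails to show reproducible rescue.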